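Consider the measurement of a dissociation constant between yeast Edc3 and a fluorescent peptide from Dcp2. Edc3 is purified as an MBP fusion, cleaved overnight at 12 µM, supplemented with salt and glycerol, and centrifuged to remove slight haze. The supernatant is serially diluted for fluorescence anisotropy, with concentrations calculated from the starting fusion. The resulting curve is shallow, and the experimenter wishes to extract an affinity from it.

The fit requires the true soluble concentration. Edc3 condenses below 1 µM despite salt or glycerol, so centrifugation can remove most of it and make binding appear weak. Prepare it again. Within an hour of condensation, when less is needed than a day later, screen pH-adjusted arginine from 0 to 750 mM. Choose the lowest dose at which supernatant and unspun gel bands nearly match, and maintain it throughout. Quantify the recovered Edc3 and titrate that day. Arginine may itself weaken binding, so compare two concentrations that both keep Edc3 soluble.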